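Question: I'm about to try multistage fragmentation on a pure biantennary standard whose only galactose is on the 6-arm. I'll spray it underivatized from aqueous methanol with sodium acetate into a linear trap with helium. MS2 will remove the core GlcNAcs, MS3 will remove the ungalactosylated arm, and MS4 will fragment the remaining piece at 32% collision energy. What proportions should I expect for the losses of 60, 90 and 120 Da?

Best answer: You're predicting the spectrum of a fragment of a fragment, so ask how it was produced before looking up its structure in a table. Tabulated intensities describe ions obtained in a certain way. They may not carry over to an ion with another ancestry, even when you would draw the two identically.

Your final ion has a reducing mannose substituted at position 6. The ordinary pattern for that is about 5:3.5:1, which applies when the residue was never branched or when the core came off last. Yours, though, is made by cutting the 3-arm from a 3,6-branch. General reasoning can't tell you what that does, and the mechanism is unknown, but in practice it roughly doubles the 90 Da loss relative to the 60 Da loss. Anyone expecting the ordinary pattern might reject a good standard as mislabelled or contaminated.

Expect about 4 : 6±1 : 1±0.5, with the 90 Da loss on top. That is still well short of a 1→3 signature, in which it is at least five times each of the other losses. Suspect a mixture only if it rises above the range for your route without reaching that mark. These figures come from one instrument, so verify them on yours. Write the cleavage order beside the spectrum, then repeat with the short arm removed in MS2 and the core in MS3. The 60 Da loss should regain the lead, at about 5:3.5:1.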